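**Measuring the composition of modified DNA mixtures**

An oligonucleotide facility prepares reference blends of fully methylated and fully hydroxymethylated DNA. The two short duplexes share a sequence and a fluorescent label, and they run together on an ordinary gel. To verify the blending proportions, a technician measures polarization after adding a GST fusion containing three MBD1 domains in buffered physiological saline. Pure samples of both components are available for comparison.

Such a measurement requires the protein to occupy one component more than the other. Near 150 mM NaCl, tandem MBD1 is essentially indifferent to methylation state, so even a large signal says little about composition. Its extra domains probably reinforce nonspecific electrostatic binding, which additional salt suppresses.

For these blends, begin with 300 mM NaCl, 0.5 µM protein and 10–20 nM DNA in 20 mM HEPES, pH 7.4. Each comparison has its own requirements. Resolving fully methylated from hemimethylated DNA calls for 400 mM NaCl and 1.5 µM protein.

To refine the conditions, record binding curves for both pure components from 150 to at least 400 mM NaCl, reaching several micromolar protein because salt lowers affinity. Select a high ratio of dissociation constants that still permits near-saturation of methylated DNA. Work at approximately √(Kweak × Ktight) protein, and read unknowns after 10–15 minutes against blends containing 0–100% methylated duplex.

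The evidence covers one DNA sequence, leaves competitor DNA unexamined, and is mixed across laboratories. Each facility should therefore verify that its own standards give a well-separated, linear response.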